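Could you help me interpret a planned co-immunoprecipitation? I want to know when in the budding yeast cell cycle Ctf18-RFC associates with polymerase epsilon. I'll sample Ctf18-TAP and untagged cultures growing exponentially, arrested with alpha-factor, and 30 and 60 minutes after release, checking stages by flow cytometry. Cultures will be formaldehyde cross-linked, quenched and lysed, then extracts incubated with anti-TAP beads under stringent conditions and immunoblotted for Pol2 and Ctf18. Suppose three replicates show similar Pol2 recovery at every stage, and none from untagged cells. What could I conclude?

The natural reading is that Ctf18-RFC associates with polymerase epsilon in G1 as well as after release, so the association is not switched on by entry into S phase. The empty untagged lanes show that Pol2 recovery depends on tagged Ctf18 and is not just sticking to the beads.

What could undo this is binding after lysis. If the complexes were apart in G1 cells but found each other in the extract, you could get a flat profile, and the untagged control would not reveal it. For that to explain your result, though, newly formed complexes would have to assemble in diluted extract, survive the stringent conditions without a cross-link, and be abundant enough to hide a real difference between stages.

Your protocol works against that. Formaldehyde captures partners while the cells are intact, and quenching before lysis prevents new pairs from being covalently joined. Stringent incubation and washing then favour the fixed complexes over any that meet later. Substantial binding in the extract would also tend to add to the cross-linked material, so a strongly S-phase-specific association should still give a peak unless the added signal swamped it. This would be a serious concern in a gentle native pull-down, but it is an unlikely explanation here.

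Compare Pol2 with the Ctf18 recovered in each lane, using unsaturated exposures, and assign stages from the flow cytometry. Typically, 30 minutes falls in S phase and 60 minutes in late S or G2/M. Three immunoblot replicates can exclude a large change, though not a subtle one.

The straightforward reading holds. You could conclude that Ctf18-RFC and polymerase epsilon associate in cells at broadly similar levels at all the stages sampled, and that, because this includes G1, their association does not require active replication forks.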